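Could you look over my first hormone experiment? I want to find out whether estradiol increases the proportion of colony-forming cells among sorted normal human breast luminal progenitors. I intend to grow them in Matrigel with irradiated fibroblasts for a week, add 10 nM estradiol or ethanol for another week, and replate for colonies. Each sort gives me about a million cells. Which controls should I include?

Before adding controls, take the fibroblasts out of the gels. They increase progenitor frequency unaided, so a doubling by estradiol can dwindle to a barely visible difference. Crowded progenitors can maintain themselves without that support.

Assay the input for colonies, then seed 50,000 cells per 96-well gel in phenol red-free conditions. Include 100 µg/mL bovine pituitary extract for the first week only. In week two, compare ethanol, estradiol, estradiol with 500 nM fulvestrant, and fulvestrant alone. Replate every arm identically on feeders and divide colonies by epithelial cells plated. Ethanol should stay close to input, and fulvestrant should cancel the increase.

Test signaling in spare hormone-deprived gels by measuring PGR, GREB1, H19 and ESR1 after 24 hours of treatment. Consider a day-seven sample too. Although PGR generally responds, do not abandon cultures merely because it and TFF1 are unchanged.

Support for this design is modest and other labs' experience is mixed, so confirm survival in a pilot, especially with freshly isolated cells.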